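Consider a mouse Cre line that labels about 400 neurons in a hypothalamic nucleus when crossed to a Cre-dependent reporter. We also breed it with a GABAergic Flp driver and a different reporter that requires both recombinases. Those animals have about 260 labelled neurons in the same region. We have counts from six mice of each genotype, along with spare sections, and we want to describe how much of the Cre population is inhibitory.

You will be tempted to say 65%, with 140 left over. Both answers assume that the 260 belong to the population in which you counted 400. But we changed the genotype and the reporter, and the second reporter may reveal cells that the first never showed. Those cells would inflate your fraction and shrink your remainder, however many mice you counted. In flies, supposed subsets can total nearly twice their parent. The evidence is thin and gives no correction factor for mice, so we test our own line.

First, count the parent and the intersections for each major transmitter class in the region, matching age, sectioning, imaging and counting rules. One intersection being smaller than the parent does not show that it lies inside it.

Second, add the intersection counts. An excess beyond counting error means overlap, outside cells or both. A matching total is inconclusive, because missed cells can cancel extra ones.

Third, probe for a GABAergic marker in every intersection. This measures purity in the GABAergic one and overlap in the others. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Multiplying by purity will not rescue the ratio, since a truly GABAergic cell can still lie outside the parent.

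Fourth, compare positions, projections and brightness between genotypes, and examine mice lacking each recombinase for leak.

Fifth, and most important, take your spare parent sections and perform in situ hybridisation for Vgat alongside reporter detection. For each mouse, divide the double-positive cells by all reporter-positive cells. Every cell in the numerator now belongs to the denominator.

Until you have that measurement, report each count with its genotype, spread and sample size, and give no percentage or remainder. Name the populations after their drivers, and allow that outside cells could contribute to any behavioural effect of manipulating the intersection.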